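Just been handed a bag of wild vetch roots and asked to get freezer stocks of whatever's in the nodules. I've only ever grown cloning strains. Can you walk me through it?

Expect mostly rhizobia, which need 28°C and yeast mannitol agar (YMA), as many grow poorly on LB.

1. Refrigerate the roots. Within a day or two, wash them and snip off firm, pinkish nodules with a little root attached.
2. Immerse in 70% ethanol for 30 seconds, then 2% sodium hypochlorite for 3 minutes. Rinse six times in sterile water, plating the last rinse to check sterilisation.
3. Crush each separately in 100 µL sterile water and streak on YMA with 25 µg/mL Congo red.
4. Incubate for 3 to 7 days. Rhizobia are usually pale and gummy, while overnight colonies are probably other bacteria.
5. Restreak each type at least twice, until uniform. If single colonies keep giving two types, suspect two organisms stuck together. Vortex a colony at full speed for five minutes in buffer with sodium deoxycholate (dilute enough that both survive), then plate dilutions.
6. Grow in tryptone yeast (TY) broth for two days, add glycerol to 20% and freeze duplicates at −80°C.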